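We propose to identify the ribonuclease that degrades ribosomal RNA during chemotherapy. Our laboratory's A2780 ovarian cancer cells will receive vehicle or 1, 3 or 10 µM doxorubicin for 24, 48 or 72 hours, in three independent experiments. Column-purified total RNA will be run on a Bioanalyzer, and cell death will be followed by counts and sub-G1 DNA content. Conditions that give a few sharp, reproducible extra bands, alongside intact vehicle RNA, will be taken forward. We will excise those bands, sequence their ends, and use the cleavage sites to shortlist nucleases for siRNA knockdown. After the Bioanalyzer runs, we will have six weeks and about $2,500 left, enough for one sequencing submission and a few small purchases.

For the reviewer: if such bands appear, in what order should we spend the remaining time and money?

Sharp, reproducible bands would fit cleavage at exposed sites on the ribosome, but the Bioanalyzer reports only size, and the single sequencing submission depends on these being pieces of human rRNA. Doxorubicin binds nucleic acids and fluoresces, so it could in principle distort a trace. Column purification should remove most of it, however, and residual drug is unlikely to create several discrete species.

A more serious concern is that killing the cells changes whose RNA is in the flask. If this laboratory stock carries mycoplasma, bacterial rRNA could be inconspicuous in a thriving vehicle culture and become prominent as human RNA is lost. Its 16S and 23S species, at roughly 1,500 and 2,900 nucleotides, would run just below 18S and between 18S and 28S, where cleavage products are also expected. They could track dose, time and cell death in all three experiments. Doxorubicin has some antibacterial activity, but cannot be assumed to clear an infection. I think true cleavage is more likely, though nothing proposed excludes this alternative before the money is spent.

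Library preparation could also bias the answer. Standard adapter ligation selects for 5′ phosphates and 3′ hydroxyls, whereas RNase L and the RNase A and T2 families leave 5′ hydroxyls and cyclic or 3′ phosphates. An unrepaired library could therefore miss the cuts made by several leading candidates. Even correctly mapped sites will give only a shortlist, since ribosome structure helps determine where cutting occurs, and the responsible enzyme may act downstream of cell death.

I recommend spending the first few days and roughly $150 on a mycoplasma PCR of the cultures that produced the bands. If it is positive, hold the submission until the bands have been reproduced in clean cells. If it is negative, recover the bands from a denaturing gel, repair their ends with T4 polynucleotide kinase, and submit by the end of week two, allowing about $1,500. Use the remaining money and the last two weeks for siRNAs against the best one or two candidates.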